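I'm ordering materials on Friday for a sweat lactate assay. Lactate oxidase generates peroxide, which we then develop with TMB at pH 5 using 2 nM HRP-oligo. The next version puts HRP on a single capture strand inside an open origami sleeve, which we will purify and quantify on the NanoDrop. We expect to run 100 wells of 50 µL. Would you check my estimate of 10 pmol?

Your estimate assumes that each sleeve performs like one free enzyme, but the NanoDrop also counts vacant sleeves, and confinement may affect catalysis.

First, provide several capture strands, since one can give roughly a third the rate of four. Even with four, tubes can lose around 80% of the free rate with oPD at pH 5, and more with TMB, with an unknown share due to vacancies. Conversely, well-loaded sealed cages can reach almost tenfold free turnover with ABTS at pH 7.5. Labs' outcomes differ for untested reasons, so only your own measurement can settle quantities.

Ideally, order just pilot material on Friday. Otherwise, allow 100–200 pmol as an unmeasured downside budget, add pilots and repeats, and divide by recovery.

Titrate separate loadings from 0.2 to 80 nM against 2 nM conjugate plus non-binding sleeves in the same developer. Include non-binding sleeves taken through loading and cleanup to detect carryover. Calculate r as the sleeve-to-conjugate ratio of blank-corrected initial rates per mole. Then use 2/r nM and check the colour at reading time.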